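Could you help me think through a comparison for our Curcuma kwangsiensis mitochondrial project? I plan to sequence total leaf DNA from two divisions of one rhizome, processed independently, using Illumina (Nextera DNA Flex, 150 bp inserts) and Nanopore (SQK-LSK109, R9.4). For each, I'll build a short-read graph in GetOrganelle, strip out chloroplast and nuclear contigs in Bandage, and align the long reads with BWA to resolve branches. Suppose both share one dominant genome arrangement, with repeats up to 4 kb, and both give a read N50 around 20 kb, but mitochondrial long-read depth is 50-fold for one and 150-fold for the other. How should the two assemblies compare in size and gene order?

Two divisions of one rhizome are clonal, and here they share a dominant arrangement, library methods and read lengths. The relevant difference is therefore depth, which matters only if 50-fold coverage leaves junctions unresolved that 150-fold coverage can settle.

Repeats are the obvious source of false joins, because 150 bp inserts cannot bridge a 4 kb repeat. Such repeats should appear as branches in the short-read graph, however, and resolving one needs a long read of about 6 kb, allowing 1 kb of unique sequence on each side. With an N50 of 20 kb, a rough estimate is that half to three quarters of the local depth will span that distance. This gives around 25 to 40 informative reads per repeat copy in the shallower sample and three times as many in the deeper one. Chimeric reads are sporadic, and R9.4 errors scarcely hinder placement of kilobase anchors. Misjoins would become a serious concern if repeats approached the read length or spanning support fell to a few reads, and neither applies. The deeper sample may reveal more rare recombinant forms, but these would not displace the dominant path.

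A second concern is an error shared by both assemblies. Plant mitochondria contain plastid-derived sequence, which could be removed along with the chloroplast contigs in Bandage. That loss would not necessarily cancel if the samples were pruned differently. It should be conspicuous, though, as dead ends bridged by long reads anchored in mitochondrial sequence, allowing the segment to be restored at either depth.

The two assemblies should have essentially the same size and gene order, apart from small consensus differences and arbitrary choices of starting point or orientation. Fifty-fold coverage is sufficient here, and tripling it should add junction support and sensitivity to minor arrangements without producing a larger or reordered genome.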